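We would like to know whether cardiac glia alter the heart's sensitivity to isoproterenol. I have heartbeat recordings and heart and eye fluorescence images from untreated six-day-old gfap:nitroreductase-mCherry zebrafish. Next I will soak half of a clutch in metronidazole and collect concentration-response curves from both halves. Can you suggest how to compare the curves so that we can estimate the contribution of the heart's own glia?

Cardiac and retinal mCherry need not fall together, because ablation depends on the dose each tissue receives. Soaking exposes both and would confound your curves with central glial loss. Instead, give metronidazole or vehicle by caudal vein injection on days 3 to 5. Despite heavy eventual dilution, the heart gets the bolus early, and permeable neural tissue may still receive too little to lose cells. This selectivity has modest support, so titrate until day 6 images show cardiac depletion with preserved retina and brain. Then compare fitted baselines, maxima and half-maximal concentrations.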